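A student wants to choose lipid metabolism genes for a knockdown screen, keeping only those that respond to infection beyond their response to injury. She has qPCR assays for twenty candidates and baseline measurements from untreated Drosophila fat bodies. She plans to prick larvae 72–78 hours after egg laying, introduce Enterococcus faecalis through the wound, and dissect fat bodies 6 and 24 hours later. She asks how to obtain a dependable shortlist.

**Question 1. Which bench decision most affects whether she has sound tissue to compare?**

She must choose what surrounds the larva when the needle enters, and it should be mineral oil. The body is pressurized, so pricking in PBS regularly forces out gut and fat body. She should expect the same in a bacterial suspension, even with a fine needle. She would lose animals and could select genes that merely reflect organ damage. Oil keeps the organs in, although the mechanism is untested.

**Question 2. How should she prepare the animals?**

1. She places 50 µL of mineral oil on a pad of about eight parafilm sheets for each group.
2. She briefly dips rinsed larvae for infection in E. faecalis at an OD600 of 10 in PBS, then moves them into oil. Sterile injury and unwounded larvae enter clean oil directly.
3. She punctures both injury groups laterally in abdominal segment 7 or 8, using a tungsten tip of about 1 µm.
4. She holds all three groups in oil on ice for ten minutes, which probably reduces contractions during early sealing.
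5. She discards larvae with extruded tissue and gives the others fresh food.
6. At harvest, she takes wounded larvae only if the puncture bears a melanized clot.

**Question 3. What must she check before trusting the shortlist?**

Because support for oil is qualitative, she first pilots the procedure, counting protrusions after the hold and survivors a day later. Frequent protrusion calls for checking oil coverage, then needle depth.

She verifies infection by measuring bacterial 16S rRNA against a host reference transcript, with uninfected larvae showing the background from gut flora. Host gene induction alone is insufficient. Sterile wounds also activate immunity and can shift lipid transcripts much as infection does, so she needs both controls at both times. A gene qualifies when its expression differs between septic and sterile injury.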